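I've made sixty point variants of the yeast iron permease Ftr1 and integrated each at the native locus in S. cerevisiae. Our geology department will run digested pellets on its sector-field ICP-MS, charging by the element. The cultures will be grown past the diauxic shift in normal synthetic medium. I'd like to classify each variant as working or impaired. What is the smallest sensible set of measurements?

The standard choice is to measure cellular iron, but that could pass a dead permease as functional. Even a complete deletion can show ordinary Fe, Cu, Co, Mn and Zn in replete medium, while accumulating molybdenum.

Pay for a pilot first, comparing wild type, iron-limited wild type, and ftr1, fet3 and ctr1 nulls under your exact harvest and wash routine. Make sure molybdate is in the recipe. This matters because the Mo-only response is thinly documented, in synthetic medium alone, and elsewhere uptake mutants lose iron or copper.

If Mo responds, order Mo, Fe, Cu, K and Mn at minimum, on four cultures per variant. Adjust for biomass and batch, and express each result as (variant − wild-type median) / robust SD. Provisionally call a variant impaired if Mo exceeds 3.5 or if either Fe or Cu falls below −3.5.

Interpret high Mo first as iron shortage, remembering that inadequate copper can cause it. The main competing explanation is a clone with damaged mitochondria, particularly when K and Mn drop. Confirm calls by chelator sensitivity and by growth on glycerol with and without extra iron or copper.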